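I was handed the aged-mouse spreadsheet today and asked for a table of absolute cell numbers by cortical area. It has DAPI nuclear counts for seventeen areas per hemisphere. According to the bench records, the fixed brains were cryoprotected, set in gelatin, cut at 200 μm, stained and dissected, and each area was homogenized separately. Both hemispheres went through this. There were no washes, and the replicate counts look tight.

Before I total anything, what tells me that all the nuclei reached the homogenizer? Tight replicates only show precision. This much cutting and handling can cost a quarter or more of the nuclei with nothing visibly left behind, and a blade damage calculation would restore only a few percent.

Ideally I would count an unsectioned opposite cortex, take F = intact total / regional sum, and scale each mouse by its own F. Here both sides were sliced, so I have to borrow a factor. About 1.4 is the working value for this kind of mouse preparation.

I'll multiply every area by 1.4, keep the raw column, and head the new one "estimate using a borrowed factor." The evidence for that number is slim, so I'll also show raw × 1.25 and raw × 1.6 as the minimum uncertainty. Regional percentages won't move, and I must note that I'm assuming equal proportional loss everywhere.

I'll also ask for a few more brains, to section one side and count the other whole, with matching borders and white matter trimming. That will tell me whether 1.4 holds in our hands.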